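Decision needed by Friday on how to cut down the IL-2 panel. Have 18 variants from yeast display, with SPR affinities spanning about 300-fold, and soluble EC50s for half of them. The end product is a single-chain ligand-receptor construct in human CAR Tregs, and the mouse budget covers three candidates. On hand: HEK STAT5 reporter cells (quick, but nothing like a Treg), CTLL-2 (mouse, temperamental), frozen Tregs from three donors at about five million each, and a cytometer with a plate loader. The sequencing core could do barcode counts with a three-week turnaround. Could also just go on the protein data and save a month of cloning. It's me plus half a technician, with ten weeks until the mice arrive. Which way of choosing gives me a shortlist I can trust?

I would clone all 18 into the final single-chain format and compare them in separate wells in your primary Tregs. SPR and soluble EC50s can rank fusions backwards: a weak IL-2 can sustain signalling while a potent one leaves cells effectively starved, perhaps because tight binding triggers receptor degradation. Weaker is not always better, and human Tregs need their own screen. Linkers also affect the ranking, so give each variant both a glycine-serine and a CD25-derived linker long enough to span the modelled gap. That is manageable with a plate loader, whereas barcoding costs three weeks and lets neighbouring cells support one another.

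Spend weeks one to three on cloning and small-scale virus production, ordering synthesized constructs if you can. Include wild-type IL-2 on both linkers, a signalling-dead fusion and CAR alone, with the last tested both with and without soluble IL-2. Use the HEK cells only to check expression and signalling, and skip CTLL-2, since mouse receptors may rank variants differently.

In weeks four to six, screen two donors. At 50,000 cells per well, split into duplicates after expansion, 41 conditions take about 2.1 million cells per donor, leaving room for thaw losses. Activate, transduce to roughly 20 to 30 percent, expand for about a week in IL-2, then wash it out. Count viable transduced cells with beads at days 0, 7 and 14, with and without CAR antigen. Rank on survival and retention of FOXP3 and Helios at comparable reporter expression, using pSTAT5 as supporting evidence, since one positive reading does not guarantee sustained function. Check pSTAT5 in untransduced neighbours too, as tethered IL-2 can still reach them.

Use weeks seven to nine to confirm the best five or six in the third donor, adding suppression and inflammatory cytokine assays. Choose three that perform consistently, rejecting any that lose Treg identity or keep expanding without antigen. If several tie, take different affinities.

If cloning slips or the workload is too much, cut to eight variants spread across the whole affinity range and run the same screen, keeping both linkers and some variants that look too weak in solution. That is a safer use of the protein data than taking the tightest binders.

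Source the cells for the mouse study now. Their expansion takes about two weeks, so start all the finalists in week eight and drop the losers when the confirmation data arrive.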